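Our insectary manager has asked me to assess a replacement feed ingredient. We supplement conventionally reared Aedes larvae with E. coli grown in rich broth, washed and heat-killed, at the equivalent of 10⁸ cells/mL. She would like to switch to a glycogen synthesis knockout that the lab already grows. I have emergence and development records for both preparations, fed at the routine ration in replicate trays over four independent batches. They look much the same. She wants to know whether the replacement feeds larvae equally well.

A metabolic knockout looking normal at 10⁸ cells/mL makes me pause. If I were asking which pathways live bacteria need to support larvae while growing on their diet, that dose could conceal a defect, probably through nutrients brought in from the broth. I would then start near 10³ CFU/mL and follow bacterial counts.

But these cells are heat-killed. They do no growing in the trays, so there is no contribution made on the larval diet for the added biomass to conceal. The food value of that biomass is exactly what I have been asked to assess. Cutting it to 10³ cells/mL would simply remove the supplement.

I'll therefore use the records as they stand. I'll agree with the manager on the largest acceptable drop in emergence, then fit a binomial mixed model with preparation as a fixed effect and batch and tray as random effects. I'll also compare development time, stalled larvae and pupal deaths. If the confidence interval excludes an unacceptable drop and those outcomes are comparable, I'll recommend the replacement at our routine ration.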